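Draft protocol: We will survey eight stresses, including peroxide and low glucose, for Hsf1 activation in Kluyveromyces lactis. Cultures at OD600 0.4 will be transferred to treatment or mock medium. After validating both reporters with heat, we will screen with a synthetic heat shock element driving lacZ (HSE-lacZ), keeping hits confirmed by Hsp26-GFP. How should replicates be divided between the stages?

Comments: Changing medium can disturb cells, but the transferred mocks cover that. More consequential is that two detectors, proved on one stimulus, must agree about others. Different stimuli may reach a regulator by routes that favor different outputs, so demanding agreement can reject real responses however often you replicate.

This is probably why, in Saccharomyces cerevisiae, HSE-lacZ can detect peroxide yet barely report starvation, while tagged Hsp26 and Btn2 do the reverse, although all respond to heat. You could lose starvation at screening and peroxide at confirmation. Results vary between labs, and in K. lactis this is only a suspicion, so check before allocating replicates:

1. Add a Btn2-GFP strain.
2. Pilot all three reporters against every stress, varying dose and time, and divide each signal by its mock.
3. Spend the replicates on pairings that respond reproducibly.
4. Accept any reporter's response as a candidate, and test Hsf1 dependence by mutating that promoter's HSEs.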